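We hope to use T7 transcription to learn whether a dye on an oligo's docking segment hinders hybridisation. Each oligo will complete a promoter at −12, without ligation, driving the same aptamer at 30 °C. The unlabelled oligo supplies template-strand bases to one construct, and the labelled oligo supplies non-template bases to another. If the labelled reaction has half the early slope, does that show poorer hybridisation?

It would not, because the label changes together with the side on which the enzyme's binding site is nicked. An enzyme can respond differently to the two sides even when pairing is complete, perhaps because one nick loosens its hold. Its output then stops being a fair measure of pairing.

Your dye sits in the slower arrangement, so a harmless label would look damaging. At 30 °C, a T7 promoter with a template nick at −12 runs close to intact, while a non-template nick can be expected to give roughly the twofold drop that you describe.

Use a single construct with a continuous non-template strand, and order the template-completing oligo with and without dye. Add each at the same concentration, at least equimolar to the gene, and compare early slopes with one enzyme batch.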